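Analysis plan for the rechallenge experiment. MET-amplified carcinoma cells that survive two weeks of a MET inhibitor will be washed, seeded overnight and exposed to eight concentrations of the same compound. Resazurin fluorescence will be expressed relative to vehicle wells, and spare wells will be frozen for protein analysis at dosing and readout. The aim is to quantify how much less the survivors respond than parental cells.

A kinase can stay inhibited after its inhibitor leaves the medium, which may depress vehicle readings and exaggerate tolerance. Whether this compound behaves that way is unknown. Before fitting curves, we will therefore blot the phospho-MET/total MET ratio, r, in vehicle wells at dosing and readout, alongside untreated parental cells and survivors maintained on drug. Recovery equals (r_vehicle − r_maintained)/(r_parental − r_maintained). Vehicle wells will count as uninhibited only if both values approach one. Otherwise, we will flag the curves and repeat at the earliest measured recovery, since tolerance fades with waiting.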